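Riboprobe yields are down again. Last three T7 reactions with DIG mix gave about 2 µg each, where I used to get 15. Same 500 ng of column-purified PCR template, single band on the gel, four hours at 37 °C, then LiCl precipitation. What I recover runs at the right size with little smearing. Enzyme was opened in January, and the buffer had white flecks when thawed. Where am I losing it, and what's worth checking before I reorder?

The buffer is my first suspect. Those flecks are probably precipitated DTT or spermidine and magnesium salts. Warm it to 37 °C and vortex until clear, or replace it, and assemble reactions at room temperature, since cold spermidine precipitates DNA.

Next comes poor LiCl recovery, then tired enzyme. The intact product argues against RNase.

Run old and borrowed buffer side by side, adding 5 mM fresh DTT, and compare equal fractions on a gel before and after precipitation. If the RNA disappears during cleanup, use 2.5 µl of 4 M LiCl and 75 µl ethanol per 20 µl, with glycogen, overnight at −20 °C, then spin cold for 30 minutes. If both reactions are weak beforehand, borrow T7 and then DIG mix, and reorder whichever restores the yield.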